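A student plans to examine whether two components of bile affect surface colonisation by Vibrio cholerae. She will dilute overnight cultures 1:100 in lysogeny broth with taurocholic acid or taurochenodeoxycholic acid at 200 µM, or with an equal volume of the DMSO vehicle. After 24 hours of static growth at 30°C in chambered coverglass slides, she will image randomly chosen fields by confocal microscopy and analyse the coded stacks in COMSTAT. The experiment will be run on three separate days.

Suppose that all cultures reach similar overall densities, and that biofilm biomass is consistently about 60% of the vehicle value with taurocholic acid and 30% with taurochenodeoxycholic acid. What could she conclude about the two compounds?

The bile acids are surfactants as well as potential signals, so I would first ask whether they simply wash the biofilm away. Micelles form at roughly 3 to 10 mM for taurocholate and 1 to 3 mM for taurochenodeoxycholate. Salt in the broth lowers those thresholds somewhat, but 200 µM should remain several-fold below them, making micellar solubilisation unlikely. Similar culture densities also argue against substantial membrane damage. Individual molecules can still adsorb to cells, matrix or glass, and the more hydrophobic compound is the more effective one here, so a subtler physical contribution remains possible. That would be an explanation of the reduction, which would still be real.

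Among the supposedly inert ingredients, DMSO can affect membranes and serve as an electron acceptor when oxygen runs low, but its volume is matched throughout. The broth and coverglass are also shared, and these taurine conjugates stay ionised and soluble at culture pH, so they should neither precipitate nor appreciably acidify the medium.

That leaves the imaging steps. You don't specify a label or rinse, but COMSTAT counts thresholded signal, so dimmer cells or material lost in rinsing could register as less biomass. An optical artefact would have to erase 40 to 70% of the detected volume, which is unlikely with these nonfluorescent compounds at this concentration and should be apparent in the stacks. Greater loss during an identical gentle rinse would itself indicate weaker attachment.

She could conclude that both compounds reduce V. cholerae biofilm accumulation on glass under these conditions without reducing overall growth, and that taurochenodeoxycholic acid has the larger effect at 200 µM, about a 70% reduction against 40%. Comparing potency would need concentration series, and this single endpoint does not distinguish reduced attachment from reduced matrix production or increased dispersal, or establish a specific receptor.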